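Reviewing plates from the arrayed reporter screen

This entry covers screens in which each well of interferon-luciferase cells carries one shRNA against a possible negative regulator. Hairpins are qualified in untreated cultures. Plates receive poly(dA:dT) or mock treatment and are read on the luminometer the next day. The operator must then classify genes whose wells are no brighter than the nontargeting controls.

1. Harvest RNA from matched mock and stimulated wells at reading time, because stimulation can restore silenced transcripts and luminescence cannot show this.
2. Quantify each target in hairpin and control wells, since controls alone may never change.
3. Divide reference-normalised hairpin expression by control expression within each treatment. If stimulation pushes this ratio toward 1, record "unresolved," because knockdown has lapsed.
4. Retest those genes by knockout or acute inhibition to avoid relying on RNA interference.
5. Check protein too, as the limited evidence for rebound concerns only mRNA.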